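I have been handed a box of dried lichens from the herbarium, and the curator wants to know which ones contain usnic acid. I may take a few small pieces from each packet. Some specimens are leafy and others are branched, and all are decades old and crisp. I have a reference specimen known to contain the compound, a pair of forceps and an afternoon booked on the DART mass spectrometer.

The crispness is what matters here. Even an intact piece could scorch and flake in hot helium, as dried leaves do, and flakes caught in the inlet could make later specimens look positive. Forceps would secure only the part I grip.

I need a barrier that stops crumbs and passes vapour. Wearing gloves, I will fold a 7 cm cellulose filter disc into quarters, open a cone and tuck 10 mg into its point. I will close it by clamp pressure alone and centre the point in the stream, keeping the holder clear and the height fixed. The source will sit 3 cm from the inlet.

I have no established lichen settings, so I will borrow those for leaves: positive mode, 3 L/min helium, 350 °C, a 50 V grid and 30 seconds. I will adjust height and temperature until three reference portions all exceed a signal-to-noise ratio of 3, staying within 400 °C and one minute.

I will run empty cones first and after strong specimens, and look for debris. Since paper can hide weak ions, I will record negatives as "not detected."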